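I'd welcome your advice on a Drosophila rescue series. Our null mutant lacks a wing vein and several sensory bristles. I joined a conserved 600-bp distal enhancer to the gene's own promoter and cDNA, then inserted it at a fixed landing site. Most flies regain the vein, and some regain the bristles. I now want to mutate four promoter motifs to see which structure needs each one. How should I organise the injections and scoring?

Settle the enhancer length before injecting the mutants. Your weak bristle rescue may mean that the construct is barely sufficient. Losing even a minor promoter input could then eliminate bristles and make that motif look indispensable.

Make a second intact construct with the same core and a couple of kilobases of native flank on each side. Use the same promoter, landing site and copy number. In the null background, calculate the fraction of transgenic flies with a restored vein and, separately, the fraction with restored bristles. Build all four mutations on whichever fragment comes closest to wild type for both traits.

If a mutation removes both structures, try it with a longer enhancer before assigning it both roles. Should bristles return, the motif was needed for them only in the shorter construct.

The evidence for this precaution is narrow and comes from the plant gene NIN, so your own comparison must decide the size in flies. Finally, edit any apparently essential motif at its native position, where the requirement may be weaker.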